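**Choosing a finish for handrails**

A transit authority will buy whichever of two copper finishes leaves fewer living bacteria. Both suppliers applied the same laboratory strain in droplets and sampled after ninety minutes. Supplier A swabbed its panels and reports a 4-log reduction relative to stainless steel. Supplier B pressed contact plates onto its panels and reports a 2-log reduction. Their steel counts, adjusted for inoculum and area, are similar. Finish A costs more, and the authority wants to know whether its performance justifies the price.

These reports cannot rank the finishes, because sampling alone could explain the entire difference. Contact plating on copper can produce 100–1,000 times as many colonies as swabbing, which is worth 2–3 logs of apparent efficacy. The probable explanation is that damaged cells recover when laid directly on gel, whereas rubbing and elution finish them off. Steel causes little such injury, so similar steel counts do not show that the methods are interchangeable on copper.

A fair ranking requires the following steps.

1. Decide what the purchase should rest on. Swabs more closely resemble standard efficacy tests, while contact plates reveal more of the recoverable cells.
2. Test both finishes and matched steel by both methods. Give every sample its own area of equal size, and hold the inoculum, exposure time, medium and incubation constant.
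3. Plate the whole swab eluate. If blanks persist, enlarge the area for both methods. Report zeros as below detection, and treat gaps or reductions based on blank copper swabs as lower bounds.
4. For each material, compute G = mean log10(contact count) − mean log10(swab count). A large G on steel points to a collection problem that needs attention.
5. Compute G(copper) − G(steel) for each finish. This estimates how much sampling shifts its apparent efficacy. One finish's value should not be borrowed for the other.
6. Calculate efficacy as mean log10(steel count) − mean log10(copper count), separately for each method. Compare A with B only within a method, and never average across methods.

The higher price has support if A still leads under like sampling. If the methods rank the finishes differently, report both rankings.

Evidence for the size of the gap is limited to a few strains and products under short, wet exposures. It is also unknown which method better represents what a passenger's hand picks up.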